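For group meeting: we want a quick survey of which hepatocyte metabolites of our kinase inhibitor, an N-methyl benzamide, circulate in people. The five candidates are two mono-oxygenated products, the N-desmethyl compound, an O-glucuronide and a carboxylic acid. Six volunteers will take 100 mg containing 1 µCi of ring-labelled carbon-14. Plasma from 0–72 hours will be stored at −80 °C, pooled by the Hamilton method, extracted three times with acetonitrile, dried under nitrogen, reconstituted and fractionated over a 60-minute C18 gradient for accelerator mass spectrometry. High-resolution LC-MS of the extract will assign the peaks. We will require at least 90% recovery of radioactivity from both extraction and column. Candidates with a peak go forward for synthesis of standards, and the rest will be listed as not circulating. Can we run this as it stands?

Sensitivity looks reasonable. Your dose carries about 22 dpm per microgram, so a metabolite at an illustrative 10 ng/mL gives about 0.2 dpm/mL, within reach of accelerator mass spectrometry. The ring label survives demethylation and amide hydrolysis. Hamilton pooling dilutes brief peaks, but in proportion to their contribution to exposure, which suits a survey.

What about the recovery criteria? They catch material left in the pellet or on the column, but they only show that the carbon came through. Reading a missing peak as a missing metabolite also requires that the molecule survive, and your structure gives a specific reason to question that. N-methyl amides are demethylated through an N-hydroxymethyl intermediate. Unlike the equivalent from an ordinary amine, this can last long enough to be seen in hepatocytes and to circulate, yet still lose formaldehyde during handling, particularly with warmth or unfavourable pH. Either of your mono-oxygenated products could be that compound.

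If it broke down during drying or reconstitution, its label would move into the N-desmethyl peak. Both recoveries would pass, and LC-MS of the same extract would agree with the wrong answer. You would discard a circulating metabolite and overstate another. I can't tell that this will happen, since the oxidation sites are unassigned. The glucuronide is less worrying if it is an ether, though an acyl glucuronide could similarly revert to the acid.

So I wouldn't run it quite as it stands. Before dosing, spike the hepatocyte incubate into blank plasma, take it through freezing, thawing and the whole workup, and compare all five candidates by LC-MS with the same incubate added to blank extract just before injection. If they hold, proceed unchanged. If one falls as its breakdown product rises, adjust the handling until it survives before treating its absence as meaningful. I am confident this small check is worth the delay.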